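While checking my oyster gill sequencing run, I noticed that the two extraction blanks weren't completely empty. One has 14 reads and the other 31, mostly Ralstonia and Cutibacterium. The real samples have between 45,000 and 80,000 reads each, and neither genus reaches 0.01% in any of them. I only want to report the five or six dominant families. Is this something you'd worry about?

No, those are very clean blanks. A few dozen reads is normal, and Ralstonia and Cutibacterium are familiar reagent and skin contaminants. At below 0.01% of your samples, they can't affect the dominant families.

Go ahead with your analysis, and give the blanks' read counts and main genera in the methods, noting that both genera were below 0.01% in every sample. Deposit the blanks with the rest of your reads.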